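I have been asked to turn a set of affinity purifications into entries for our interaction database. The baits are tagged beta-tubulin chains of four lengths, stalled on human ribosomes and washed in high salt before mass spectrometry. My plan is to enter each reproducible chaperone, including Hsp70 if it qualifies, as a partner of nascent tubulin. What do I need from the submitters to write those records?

Each bait brings a ribosome along, so reproducibility cannot identify the partner. Salt-washed human luciferase complexes carry roughly 0.2 Hsp70 per 60S whatever the chain length, crosslinked to ribosomal eL24. If losing the 40S opens that site, these tubulin preparations could offer it too.

I need identically washed chain-free 60S for comparison, abundances for both subunits, Hsp70 per 60S at each length, and any crosslink positions. Flat occupancy with exclusively ribosomal contacts gets annotated as likely background. I will enter a tubulin interaction only on positive evidence, such as length dependence with links to tubulin.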